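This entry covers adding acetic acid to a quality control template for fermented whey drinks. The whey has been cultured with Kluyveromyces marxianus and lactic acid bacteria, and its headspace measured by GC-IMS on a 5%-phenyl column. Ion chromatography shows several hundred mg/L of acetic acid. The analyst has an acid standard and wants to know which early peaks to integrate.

The usual approach is to match retention and drift times, but ethyl acetate and diacetyl can match too, and even 700 mg/L of acid may give no signal. This varies among laboratories, so run all three standards on your system.

Measure a comparable whey ferment with little yeast and no less assayed acid. If the peaks are absent, report the acid by ion chromatography and tentatively reassign only those matching an aroma standard. For overlapping diacetyl, try a polar column or heat the drift tube to about 120 °C, if its rating allows.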